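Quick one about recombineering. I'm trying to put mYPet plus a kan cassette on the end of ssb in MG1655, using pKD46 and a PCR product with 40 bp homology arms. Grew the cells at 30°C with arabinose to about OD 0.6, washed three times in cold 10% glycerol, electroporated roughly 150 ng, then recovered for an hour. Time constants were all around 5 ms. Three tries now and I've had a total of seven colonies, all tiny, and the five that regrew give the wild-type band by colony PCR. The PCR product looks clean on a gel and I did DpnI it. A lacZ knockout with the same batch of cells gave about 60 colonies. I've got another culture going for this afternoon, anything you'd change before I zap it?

I'd change the construct before zapping again. SSB is essential, and its C-terminal tail binds its replication partners, so tagging the only copy there is probably lethal or nearly so. Your lacZ control shows the recombineering works.

Keep native ssb and put ssb-mYPet, with its promoter and a flexible linker of about ten residues, at a neutral site such as lacZ. If it must be the only copy, insert mYPet within SSB's disordered linker, leaving the tail intact, and check growth and UV sensitivity. If you just need a fork marker, YPet-DnaN works well.

Today, freeze the washed cells and run junction PCRs on your five survivors. They're probably background, but a duplication could carry both tagged and wild-type copies, with the shorter product winning your PCR.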